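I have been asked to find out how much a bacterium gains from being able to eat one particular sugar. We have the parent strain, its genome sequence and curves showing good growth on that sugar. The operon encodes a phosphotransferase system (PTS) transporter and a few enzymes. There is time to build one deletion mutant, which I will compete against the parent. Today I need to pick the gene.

My instinct is to remove the transporter, but PTS transporters overlap in specificity. Another could keep feeding the enzymes and hide most of the benefit. I will instead delete, in frame, the first pathway-specific enzyme after uptake that has no likely substitute in the genome. Bypass varies by strain, so I will watch washed cells on the sugar alone for 72 hours. My block might also trap harmful sugar phosphate. I will therefore divide the mutant's growth-curve area in broth with sugar by its area without. If that falls clearly below one, any competitive loss includes sensitivity as well as lost food.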